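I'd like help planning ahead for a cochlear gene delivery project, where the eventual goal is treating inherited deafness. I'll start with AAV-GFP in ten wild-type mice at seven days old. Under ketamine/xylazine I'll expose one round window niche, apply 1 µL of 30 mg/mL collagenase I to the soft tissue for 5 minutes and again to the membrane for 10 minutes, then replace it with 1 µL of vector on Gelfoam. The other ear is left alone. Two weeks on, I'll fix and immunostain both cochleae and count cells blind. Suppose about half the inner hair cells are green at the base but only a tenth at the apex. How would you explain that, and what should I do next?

The likeliest explanation is an ordinary delivery gradient, so next I would try to get more vector to the apex. Raise the titre first, and if the gradient persists, compare a capsid such as Anc80L65 or injection through the posterior semicircular canal.

The round window opens into the basal turn, and perilymph barely flows along the cochlea. AAV diffuses slowly and is taken up or cleared on the way, so apical cells receive a much smaller dose.

Could collagenase injury explain the pattern instead? It would be worst at the base, where it would tend to remove green cells, and even a perforation would still admit vector at that end. A brief exposure is also unlikely to kill enough cells to distort a fivefold difference, and your total hair cell counts against the untreated ear would reveal such a loss.

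Once coverage is good, move to the therapeutic gene in a deafness model, measuring auditory brainstem responses alongside treated wild-type mice to establish both rescue and preservation of hearing.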